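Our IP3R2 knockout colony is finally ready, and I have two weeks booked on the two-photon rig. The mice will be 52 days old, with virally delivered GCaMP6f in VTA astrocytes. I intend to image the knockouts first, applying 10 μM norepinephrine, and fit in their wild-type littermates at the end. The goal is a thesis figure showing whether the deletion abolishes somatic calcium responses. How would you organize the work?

VTA somata can respond without IP3R2, whereas in some labs even wild types show nothing, for reasons still unknown. Reverse your order, then, because a flat knockout alone would tell you little.

Verify wild-type responses first, trying hippocampal astrocytes if they fail. Once they work, record both genotypes identically. Subtract each cell's pre-drug mean, divide by that mean, and measure peak and area for sixty seconds from onset. Yes-or-no scoring could miss a change from tall oscillations to plateaus about two thirds lower. Overlay your traces to test this, since it may not hold everywhere.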